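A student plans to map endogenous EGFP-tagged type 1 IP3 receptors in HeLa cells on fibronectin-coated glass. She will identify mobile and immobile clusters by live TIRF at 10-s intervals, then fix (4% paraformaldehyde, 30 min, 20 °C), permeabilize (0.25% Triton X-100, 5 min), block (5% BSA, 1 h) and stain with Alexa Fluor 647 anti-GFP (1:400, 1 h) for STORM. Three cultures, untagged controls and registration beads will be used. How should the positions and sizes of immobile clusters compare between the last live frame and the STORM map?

Live TIRF records EGFP blurred to roughly 250 nm, whereas STORM locates antibody-bound dyes to roughly 20–30 nm. Untagged cells reveal nonspecific staining, and beads correct registration.

Fixation could move or aggregate receptors, but spoiling the match would require shifts of roughly 200 nm or more. Immobile clusters are already anchored in well-attached cells, and 30 minutes of paraformaldehyde precedes both detergent and antibody. Shifts of tens of nanometres are more plausible, affecting fine internal spacing only. Mobile clusters can travel farther before fixation takes hold, so their mismatch would not indicate damage.

Repeated blinking can also make a single antibody-labelled tetramer resemble a cluster roughly 50 nm wide. Without real clustering, the map would show mainly such isolated patches, rather than groups of them at the bright live spots. Localization counts therefore should not be read as receptor counts.

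Immobile clusters should reappear at their last live positions, typically within roughly 100 nm after registration. Compact ones should look smaller and sharper in STORM, while those spanning several hundred nanometres should keep a similar extent and show substructure. Blurring the STORM map to TIRF resolution should approximately recover the live positions and widths.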